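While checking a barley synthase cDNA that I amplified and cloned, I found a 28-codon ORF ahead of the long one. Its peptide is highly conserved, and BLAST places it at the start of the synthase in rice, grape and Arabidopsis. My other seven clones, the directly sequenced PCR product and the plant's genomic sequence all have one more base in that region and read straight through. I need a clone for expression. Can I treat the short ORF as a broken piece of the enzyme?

Discarding the odd clone is the natural first move, and it is correct. Matches to protein N-termini would be insufficient grounds if the plant really made a separate upstream ORF, because true regulators also turn up fused in a minority of splice variants across species. But your genome, bulk PCR product and remaining clones agree on a continuous frame. A single base lost during copying or cloning accounts for the short ORF. Choose an intact clone, verify its whole insert, and express it from the upstream start.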